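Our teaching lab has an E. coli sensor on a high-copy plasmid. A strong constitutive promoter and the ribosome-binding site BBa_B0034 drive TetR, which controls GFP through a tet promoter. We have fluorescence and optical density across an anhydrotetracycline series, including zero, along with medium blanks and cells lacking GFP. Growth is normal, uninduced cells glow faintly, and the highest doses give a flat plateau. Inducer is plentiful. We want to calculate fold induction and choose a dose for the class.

The calculation follows from where the light comes from. Each well's reading is the sum of fluorescence from the medium, the cells themselves and GFP. The last two scale roughly with cell density, and the GFP term also depends on how often its promoter is active.

When the regulator is a LuxR-type activator in great excess, it can switch that promoter on without ligand, and its translation should be cut sharply. TetR, however, is a repressor. In a simple binding model, the fraction of free promoters is 1/(1 + R/K), where R is the concentration of repressor able to bind DNA and K is its dissociation constant. Reducing R frees more promoters and increases leak. Keep the strong ribosome-binding site and analyze the curve in the usual way.

1. Subtract the medium blank from both fluorescence and optical density, then divide the first by the second.

2. Subtract the same quantity for cells lacking GFP. The remainder, S, is the reporter signal per unit of cell density.

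3. Inducer progressively releases TetR from DNA, so S climbs from a baseline b to a plateau a. Describe this by fitting S = b + (a − b)c^h/(EC50^h + c^h), where c is the dose, EC50 is the half-maximal dose and h is the Hill coefficient. Check the residuals for systematic departures.

4. Confirm that uninduced cells are brighter than cells lacking GFP by clearly more than the replicate scatter. A denominator indistinguishable from zero gives an unreliable ratio.

5. Set c^h/(EC50^h + c^h) equal to 0.95. Rearranging gives (c/EC50)^h = 19, so the dose for 95% of the response is EC50 × 19^(1/h).

Give the class a convenient dose at or above that value, within the range where growth was normal. Report S(c)/b as the fold induction at that dose and a/b as the maximum.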